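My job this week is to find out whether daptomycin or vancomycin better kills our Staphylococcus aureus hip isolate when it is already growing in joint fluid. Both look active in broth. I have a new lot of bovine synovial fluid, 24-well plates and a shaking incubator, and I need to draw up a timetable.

S. aureus aggregates enlarge as they incubate in synovial fluid, so every kill measurement belongs to the size present at dosing. Infected joints can contain microscopic aggregates or visible clumps, and one convenient dosing time could miss a difference between them.

I will start two sets at 10^5 CFU/ml, 37°C and 200 rpm. The first gets drug at roughly 6 hours, once most cells sit in 5–30 µm aggregates with nothing visible. The second gets it when I see clumps, probably by 9 hours. Dosing means adding an equal volume of double-strength drug in synovial fluid.

Those times have not held in every lab. Monday therefore goes to a pilot with this lot and these plates, using SYTO 9 confocal images from the first hour until clumps appear.

For counts at dosing and 24 hours later, I will disperse samples by sonication and proteinase K, because an intact aggregate yields just one colony. I will call a drug better overall only if it wins at both sizes.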